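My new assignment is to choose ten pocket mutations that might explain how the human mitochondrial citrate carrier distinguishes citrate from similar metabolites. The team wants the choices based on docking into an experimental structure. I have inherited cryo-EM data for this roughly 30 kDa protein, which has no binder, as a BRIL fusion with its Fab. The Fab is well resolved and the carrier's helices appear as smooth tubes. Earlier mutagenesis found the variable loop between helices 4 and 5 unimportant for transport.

I cannot dock without side chains. The fusion probably bends, leaving the Fab sharp and the carrier blurred, so I need a stiffer attachment first.

After checking loop lengths, I will transplant uncoupling protein 1's nanobody-binding helix 4–5 segment and its supporting residues, in register and without linkers. I will adapt that nanobody to bind NabFab and add both, with the elbow-stabilizing nanobody.

Only one target supports this approach, so I will verify transport and compare the overall conformation with the old map. Docking waits for resolved pocket residues and excludes the grafted loop.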